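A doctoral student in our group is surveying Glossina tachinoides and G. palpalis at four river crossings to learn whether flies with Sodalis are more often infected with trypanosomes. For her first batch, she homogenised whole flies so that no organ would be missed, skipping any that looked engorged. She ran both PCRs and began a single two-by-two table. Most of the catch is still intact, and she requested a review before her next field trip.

The change that matters most is to extract only the head and proboscis. Her present extracts cannot distinguish infection from parasites swallowed with blood. Their DNA reportedly stays detectable for up to eight days in the abdomen, whereas the head clears within 24 hours. Flies can feed about every three days, so a flat abdomen is no guarantee. If one meal in twenty were infected, residue could make up to about 13% of abdomens positive, but only about 2% of heads.

She need not give up any target. Heads contain foregut and salivary ducts, and yield Sodalis, T. vivax, T. congolense and T. brucei. The last can appear in several percent, well above usual gland dissection rates. I recommend this procedure.

1. Put new catches straight into 95% ethanol, and grade wing fray to estimate age.
2. Sever each head with its proboscis, changing blades between flies, and store the body separately.
3. Freeze the tube in liquid nitrogen, crush the head, purify on a column and elute in about 60 µL.
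4. Amplify ITS1 for trypanosomes and the chromosomal haemolysin gene for Sodalis, as plasmid targets are reportedly less reliable.
5. Test negatives with a tsetse PCR, sequence representative positives, and check apparent Sodalis absence by qPCR.
6. Replace the pooled table, which can create false associations, with one logistic regression per trypanosome species. Include Sodalis status, sex, age and a combined crossing-and-fly-species factor. Add interactions only if positives are plentiful, and leave out the whole-fly batch.

The clearance times rest on preliminary work, and sensitivity against dissection is unknown. She can compare some paired abdomens, although extra positives there may be either residue or immature infections. Her thesis should call head positivity a proxy that can reflect the past day's meal and misses midgut-only infections. Questions about establishment or maturity still require dissection.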